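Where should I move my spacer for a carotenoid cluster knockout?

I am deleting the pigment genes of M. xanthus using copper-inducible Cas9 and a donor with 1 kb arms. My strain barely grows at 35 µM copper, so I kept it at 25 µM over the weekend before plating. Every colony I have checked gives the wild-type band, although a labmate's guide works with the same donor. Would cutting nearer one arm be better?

Best answer: Keep your spacer for one more attempt. Weaker guides can look dead under mild induction, probably because Cas9 is scarce. Your 35 µM limit applies to sustained growth, whereas editing only requires cells to survive a short exposure. Wash an uninduced culture into fresh medium with about 175 µM copper, well below the roughly 500 µM that wild type tolerates. After four hours, plate in soft agar without added copper and wait five to seven days. Evidence for this is limited, so include your weekend protocol for comparison before redesigning.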